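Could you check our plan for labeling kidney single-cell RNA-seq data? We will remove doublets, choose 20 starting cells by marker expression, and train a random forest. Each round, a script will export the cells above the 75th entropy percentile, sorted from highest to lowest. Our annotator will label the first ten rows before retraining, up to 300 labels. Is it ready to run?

Doublets could waste your annotator's time, but you are removing them beforehand.

Your percentile does resemble a troublesome design, in which a learner is fed only moderately hard examples. Labeling cells around the 75th entropy percentile does worse than random selection on cleaned data, probably because it loses broad coverage while never reaching the most informative cases. For that to happen, though, the rule has to leave the top of the ranking unlabeled.

Yours doesn't. The export keeps the whole upper quarter, and its first ten rows are the ten most uncertain cells in the pool. You would get the same ten with no cutoff at all.

So you already have the right arrangement, with artifacts removed separately and labels spent on the greatest uncertainty. Run it as written, taking the first ten rows and retraining until you reach 300.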